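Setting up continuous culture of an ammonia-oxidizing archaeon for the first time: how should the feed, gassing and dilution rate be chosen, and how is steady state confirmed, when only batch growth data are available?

Start at a dilution rate of about a third to a half of the maximum batch growth rate, taken from the slope of ln nitrite against time. For a two-day doubling time, that means roughly 0.12 to 0.17 per day, or 120 to 170 mL daily per litre of culture. Richer feeds may need a lower rate.

Feed the medium that works in batch, typically with 1 mM ammonium and 2 mM bicarbonate, keeping any pyruvate or catalase. If your strain relies on pyruvate, scale it with ammonium, because it is consumed as it scavenges peroxide. At least 0.5 mol per mol is a working ratio for Nitrososphaera viennensis, though the minimum is uncertain. A shortage can stop growth while oxidation continues, so count cells rather than inferring them from nitrite.

Hold the usual temperature and pH, titrating with bicarbonate. Oxygen demand is tiny, so begin with gentle stirring and headspace air, sparging at around 0.01 vessel volumes per minute only if oxygen falls below about 30% of air saturation. Hard sparging strips CO2 and can stall these organisms. If you sparge or pH creeps up, blend in a little CO2, starting around 0.5% at pH 7.5.

Inoculate at 10% and start the pump at half the target rate when about two thirds of the ammonium is gone, stepping up over a week. If ammonium keeps rising, pause the feed and restart lower. Weigh the effluent to verify flow.

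Call it steady state after about five volume changes, when ammonium, nitrite and cell counts show no trend and agree within about 10% across three samples spanning another volume change. Nitrite plus residual ammonium should roughly equal the feed ammonium. Check for contaminants and for wall growth, which can mask washout, and keep a batch culture going for reinoculation.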